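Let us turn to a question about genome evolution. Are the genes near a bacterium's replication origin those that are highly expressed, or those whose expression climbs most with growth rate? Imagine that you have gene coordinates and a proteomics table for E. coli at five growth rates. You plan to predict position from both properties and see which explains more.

Build your growth slopes from all the suitable datasets before you let the two predictors compete. Five conditions may give you a decent mean, but they give a poor slope, often wrong even in direction. Noise in a predictor shrinks its coefficient, so mean expression could win simply by being easier to measure.

Collect the wild-type, steady-state studies that cover at least a doubling of growth rate, aiming for dozens of conditions. Regress log copy fraction on growth rate study by study, so that laboratory offsets stay out. For each gene, divide every slope by its squared standard error, add these up, and divide by the sum of the reciprocal squared errors.

Then ask whether the contest is fair yet. At several subset sizes, pick conditions at random about a hundred times, rebuild both predictors, and plot their standardized coefficients. Suppose the mean's curve has flattened while the slope's is still growing in magnitude. You are then probably shortchanging growth dependence, and you cannot yet call it the weaker explanation.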